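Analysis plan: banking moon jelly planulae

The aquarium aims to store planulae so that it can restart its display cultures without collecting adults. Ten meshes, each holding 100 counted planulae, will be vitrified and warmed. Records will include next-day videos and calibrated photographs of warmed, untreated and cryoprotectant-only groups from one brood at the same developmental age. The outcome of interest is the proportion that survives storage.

We will test whether one swimmer represents one planula before reporting survival. In corals, vitrified larvae can apparently split into smaller bodies that keep a normal shape and swim well, inflating the count. That evidence is limited and may not extend to jellyfish, so our own size measurements will determine the interpretation.

At 24 hours, only bodies that resemble controls and swim directionally will be counted. For about 100 randomly selected swimmers per group, we will fit ellipses and compute V = (4/3)πb²c, where b is the semi-major axis and c the semi-minor axis. Because these planulae are elongated, V will serve only as a relative index among bodies of similar shape.

The main comparison will be between the groups' volume distributions. A marked fall in warmed planulae, beyond any caused by cryoprotectant alone, will be treated as possible fragmentation. This applies even when a mesh returns fewer than 100 bodies, since deaths can offset splitting. In that event, swimmers per 100 loaded will be labeled a ceiling on survival. The warmed-to-untreated median volume ratio will accompany every percentage.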